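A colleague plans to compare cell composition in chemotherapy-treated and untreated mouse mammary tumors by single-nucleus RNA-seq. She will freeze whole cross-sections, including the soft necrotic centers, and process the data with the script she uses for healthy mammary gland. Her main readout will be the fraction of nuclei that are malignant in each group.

The necrotic centers stand out, because a script written for healthy gland probably rejects nuclei above about 5% mitochondrial counts. In frozen human anaplastic thyroid carcinoma, nuclei over that line make up most of some samples and include probable tumor cells. Cell death is one candidate explanation, although living tissue rich in mitochondria is another. Mouse mammary tumors need their own check, since unequal losses between groups could pass for a drug effect.

She should analyze each tumor at both 5% and 50%, leaving the other thresholds alone. She should then subcluster the nuclei gained and set their gene counts, intronic reads, lineage markers and inferred copy number beside those of the rest. Gene-poor, intron-poor profiles without an identity can go. Histology should provide a separate estimate of tumor content, as neither run sees nuclei beyond 50% or those lost in preparation.

If the strict run sacrifices few good nuclei and leaves the malignant fractions steady, her script can stand. If it fails either test, she should loosen the filter and present both analyses.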